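A well of host cells can show no cleared patches on day seven and still hold living Toxoplasma. I read that parasites with faulty mitochondrial DNA repair can survive atovaquone while growing so slowly that their patches take about twelve days to become countable.

Mice with mild nerve disease also escape detection. Held by the tail for thirty seconds, they keep their hindlimbs spread, whereas severely affected animals close them immediately. The mild cases close over several minutes, possibly from fatigue. Both tests take their duration from quick responders, and so report "never" where the truth is "later".

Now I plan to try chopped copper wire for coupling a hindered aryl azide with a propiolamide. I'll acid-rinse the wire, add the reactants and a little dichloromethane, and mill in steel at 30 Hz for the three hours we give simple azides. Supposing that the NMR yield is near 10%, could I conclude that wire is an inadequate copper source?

My timing is borrowed from quick responders too, so it can't separate slowness from incapacity. The hindered pair matches the struggling parasite or mildly affected mouse, and triazole is the sign that may arrive after I stop looking. I could discard useful wire, when all I'd have shown is that this recipe gives little by three hours.

The match is incomplete, because waiting suffices in those assays, while here I may also need to activate the metal. With copper mesh, sodium ascorbate can raise the early yield about threefold, odd as a reductant seems for metallic copper, and eight hours with it can give around 80%. The evidence is slight and the mechanism unsettled, so for wire I can only suspect the same. I'll run wire with and without one equivalent of ascorbate, alongside mesh with ascorbate, and measure all three at three, six and eight hours. I'll look for etching, and judge the wire only once its yield stops rising.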